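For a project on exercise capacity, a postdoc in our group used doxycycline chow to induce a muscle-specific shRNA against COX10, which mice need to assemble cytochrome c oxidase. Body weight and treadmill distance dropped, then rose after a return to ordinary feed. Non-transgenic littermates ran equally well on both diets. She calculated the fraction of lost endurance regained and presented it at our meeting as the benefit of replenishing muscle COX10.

Her fraction may overstate what COX10 contributes. The feed change did two things: it ended hairpin induction, and it removed a drug that slows mitochondrial ribosomes. Those ribosomes make the core subunits of the very enzyme these muscles struggle to assemble. Healthy littermates might never notice a burden that leaves deficient mice exhausted, so subtracting their response, or testing genotype × diet, does not correct the estimate.

The number she wants is the difference in endurance between mice with and without restored COX10, all still eating the same doxycycline chow. I suggest the following.

1. Build a COX10 cDNA with synonymous changes at the hairpin's target, and deliver it with an AAV that transduces skeletal muscle.
2. Try several doses and select one giving roughly normal muscle levels. Check the heart too, since it can receive far more than intended.
3. After endurance falls, stratify by running distance and randomize to COX10 or empty vector. Do not alter the chow.
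4. Run an ordinary-feed arm for comparison, along with medicated littermates, uninduced carriers and healthy mice injected to assess vector toxicity.
5. Measure weight and running for around twelve weeks. At the start, early in recovery and at the end, measure COX10 in muscle, heart and nervous tissue, and assess oxidase activity and fiber loss.

Better running in the COX10 arm would be evidence of rescue by the protein. If only the feed change works, and especially if it works before COX10 rebounds, drug relief becomes a likely contributor. She should first make sure that the vector reached the fibers, did not overexpress harmfully, and did not arrive after permanent damage.

Support for this concern is slim, and other groups' results are mixed. Feeding doxycycline to mice with a conditional Cox10 deletion would show whether it matters here.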